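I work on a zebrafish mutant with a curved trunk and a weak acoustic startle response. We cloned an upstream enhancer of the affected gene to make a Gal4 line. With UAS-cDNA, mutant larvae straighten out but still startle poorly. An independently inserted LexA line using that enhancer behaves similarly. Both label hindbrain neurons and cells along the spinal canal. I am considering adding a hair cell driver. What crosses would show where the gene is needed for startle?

Begin by crossing each existing driver to fish with normal gene function. An enhancer fragment from the gene being studied can cause a defect of its own, so it could suppress startle while the cDNA straightens the trunk. Changing activator and insertion site kept that fragment. Adding a hair cell driver on top would keep it too.

1. Collect larvae with each driver and no effector, at the copy number used in your rescues. Compare them with noncarrier siblings, scoring curvature and startle separately. A straight larva can still have a defective response.

2. Compare Gal4 with LexA. If both weaken startle alone, suspect their shared enhancer. A different enhancer in the same vector and site helps exclude vector effects, if you can target that site.

3. Assay rescued mutants beside driver-only and wild-type larvae. If the driver already impairs startle, weak rescue cannot tell you that hair cells are involved.

4. Obtain a sparse driver from an unrelated locus that covers the candidate hindbrain neurons. Confirm overlap with an endogenous reporter, and confirm that its carriers startle normally.

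5. Cross it to the same UAS-cDNA in mutants lacking both original drivers. This is the decisive cross. Also use it for cell-specific knockdown, if you have a validated effector. Full rescue together with a knockdown defect supports action in its cells. Check which of them express the gene before naming the hindbrain population.

6. Review any intersection or subtraction experiments containing the old fragment. If it interferes, retain them only for anatomy and unaffected traits.

Evidence for this effect is limited to one fragment and one behavior in flies, so your first crosses are how you learn whether it applies in your fish. If carriers are normal, testing hair cells is reasonable, alongside timing, dose, isoform and background.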